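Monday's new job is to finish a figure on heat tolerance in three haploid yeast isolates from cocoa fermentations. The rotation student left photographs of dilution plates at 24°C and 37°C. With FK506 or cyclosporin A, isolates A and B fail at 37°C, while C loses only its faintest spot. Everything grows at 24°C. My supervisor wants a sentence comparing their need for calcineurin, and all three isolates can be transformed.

I am tempted to write that C hardly needs it, but that assumes the drugs shut calcineurin down in C. Each has to accumulate and bind enough of its partner, FKBP12 or cyclophilin A. Both could fall short together, and success in A and B cannot exclude that. My working expectation is that deleting the catalytic subunit will cost C more than one spot.

First I will get two independent deletions in each isolate. I want complementation at the native locus, as an ectopic copy might restore only some phenotypes.

Next I will plate parents and mutants in fivefold dilutions on vehicle, 1 µg/mL FK506, and 100 µg/mL cyclosporin A, for 48 hours at 24°C and 37°C. The number for the figure comes from mutant versus parent on vehicle. Losing n spots is about 5^n-fold, so three would mean roughly 125-fold, less whatever defect appears at 24°C.

Then I have three comparisons to make. If C's untreated mutant is worse off than drugged C, inhibition was probably partial. If drugs worsen a mutant, I suspect extra targets, especially with FK506, and dominant toxicity would undo my lower bound. If C's mutant beats those of A and B, there may also be a real difference in dependence.

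Afterward, the warm plates go to 24°C for 48 hours so I can see which cells were arrested and which died.

I must not stop at plates. C's mutant could look comparatively healthy there and be just as impaired as the others in broth. I will book the shaker for triplicate curves at both temperatures, out to 96 hours.

The evidence behind my expectation is narrow and qualitative, so I cannot rescale the existing scores. Today's sentence is: "C tolerates both inhibitors, which probably understate its need for calcineurin."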